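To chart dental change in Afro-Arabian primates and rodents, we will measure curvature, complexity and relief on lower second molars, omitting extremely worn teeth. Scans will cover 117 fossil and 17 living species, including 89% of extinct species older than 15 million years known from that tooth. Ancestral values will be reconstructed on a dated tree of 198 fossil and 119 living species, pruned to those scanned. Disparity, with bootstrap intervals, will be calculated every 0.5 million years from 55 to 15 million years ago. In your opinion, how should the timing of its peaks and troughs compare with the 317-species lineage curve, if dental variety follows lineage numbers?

The disparity curve will come from 134 of the 317 species, so the first consideration is whether pruning could move its peaks and troughs. That would require the omitted species to remove a large share of the branches from particular intervals or clades between 55 and 15 million years ago.

The largest loss is among living species, with 102 of 119 dropped. Most of these represent splits younger than 15 million years, and a single retained descendant preserves their shared branch through the study window. Their omission should mainly thin the youngest part of the curve. Fossils supply most of the older structure, and the scans cover 89% of the relevant species known from this tooth. Species lacking a known lower second molar are also lost, but that is largely an accident of preservation, and lower molars are among the commonest fossils of these animals. Rich intervals should remain rich and sparse ones sparse. Reconstructed values also let retained ghost branches contribute at each time slice, as they do to the lineage count.

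Pruning should thus lower the number of branches without rearranging the main features. If dental variety follows lineage numbers, its major peaks and troughs should fall at about the same times as those of the 317-species curve, rising during radiations and falling during losses, although their relative sizes may differ and small offsets of a time step or two would be unremarkable.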